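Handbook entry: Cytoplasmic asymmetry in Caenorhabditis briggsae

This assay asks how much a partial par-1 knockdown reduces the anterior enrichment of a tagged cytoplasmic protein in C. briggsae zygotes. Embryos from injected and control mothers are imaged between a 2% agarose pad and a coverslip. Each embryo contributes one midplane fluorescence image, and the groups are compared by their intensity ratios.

These ratios reflect polarity established earlier, either in the uterus or under the coverslip's pressure. Early pressure can make weakened embryos variable while sparing controls, so uniform mounting is insufficient. The evidence comes from one C. elegans mutant, making this a precaution in C. briggsae.

1. Prepare the equipment, dissect in M9, mount, and stage immediately, logging the times. Delay obscures the stage at which compression began.
2. Admit only zygotes already at maternal pronuclear migration or beyond when covered. Both pronuclei become visible while polarity is still forming.
3. Replace young or doubtful embryos by dissecting again, because maturing on the pad is the exposure being avoided.
4. Select all groups in transmitted light, so fluorescence cannot bias you.
5. Photograph at nuclear envelope breakdown, because weak gradients can fade during mitosis.
6. Divide anterior by posterior intensity in fixed windows, first subtracting untagged-embryo background, which otherwise pulls ratios toward one.
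7. Plot ratios against mounting stage, including a separate early-mounted set to test sensitivity. If the youngest admitted knockdowns also deviate, repeat all groups with a later cutoff.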